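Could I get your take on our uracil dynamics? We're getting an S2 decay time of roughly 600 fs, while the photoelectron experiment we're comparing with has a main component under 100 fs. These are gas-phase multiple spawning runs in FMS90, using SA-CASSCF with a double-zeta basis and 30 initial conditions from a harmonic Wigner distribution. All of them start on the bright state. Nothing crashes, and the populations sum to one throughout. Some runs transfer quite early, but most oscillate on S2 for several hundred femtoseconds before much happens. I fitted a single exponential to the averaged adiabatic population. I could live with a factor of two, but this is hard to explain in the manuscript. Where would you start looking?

I'd start with the S2 surface. In uracil, SA-CASSCF tends to trap population in a ππ* minimum behind a barrier that shrinks or disappears with dynamic correlation. That fits your long oscillations, and 30 initial conditions are unlikely to explain a sixfold error.

1. Check the barrier. Interpolate from the Franck-Condon point through the S2 minimum to the S2/S1 intersection, and compare CASSCF with XMS-CASPT2 at 10 to 15 geometries, keeping the oxygen lone pairs active. If the barrier largely vanishes, rerun with XMS-CASPT2, using surface hopping if spawning is too expensive.

2. Check what you're comparing. The photoelectron signal can decay as the wavepacket relaxes and its ionization energy rises beyond the probe's reach, even while it stays on S2. Compute ionization energies and Dyson norms along a few existing trajectories. If the signal drops within 100 fs, compare that with experiment after convolving with the instrument response.

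3. Check the fit. A single exponential hides your early transfers, so try two components with bootstrapped errors. Track ππ* character too, since it needn't follow the adiabatic label.

If runs pass through coupling peaks without spawning, check that the coupling threshold, csthresh, is low enough and omax is about 0.4 to 0.6. Because omax sets both the minimum parent-child overlap and the maximum overlap with existing functions, either extreme can reject spawns and slow decay while populations still sum to one.

Do the refit today, as it's free, but the barrier scan is the most telling test. If rerunning is out of reach, report the CASSCF time as probably too long, show the scan as the reason, and limit your conclusions to the pathways it supports.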